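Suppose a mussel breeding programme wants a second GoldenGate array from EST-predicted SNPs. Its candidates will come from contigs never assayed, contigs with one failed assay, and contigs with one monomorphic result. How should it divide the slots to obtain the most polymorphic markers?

A marker requires both a working assay and a variable site. Failure leaves variation unobserved, whereas a monomorphic call shows that predicted variation didn't appear, so the two needn't predict equal returns. Assays per marker equal one divided by yield. In cod, untried contigs and new SNPs on failed contigs yield about half, costing two assays, while monomorphic contigs yield a third, costing three. This isn't established in mussels, so compare roughly 150 assays per group. Ignore history if yields are similar. Provisionally, give the remaining slots to untried and failed contigs.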